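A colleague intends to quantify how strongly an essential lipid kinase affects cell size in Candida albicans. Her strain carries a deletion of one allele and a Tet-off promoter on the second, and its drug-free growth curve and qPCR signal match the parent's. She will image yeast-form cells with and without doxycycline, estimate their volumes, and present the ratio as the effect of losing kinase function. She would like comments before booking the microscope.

Each treated cell's volume will reflect both the engineering of the locus and the added drug. Her ratio divides out the first, so any enlargement already present would vanish from the result. Growth and qPCR cannot exclude this. The equivalent ARF2 strain passes both checks with cells over twice the normal volume. That is only one gene, so she needs to find out whether hers behaves similarly.

The main revision is to image the wild-type parent in the same sessions, with and without doxycycline. She should also include an add-back, made by integrating the kinase gene into her conditional strain with its own promoter and terminator, using 1 kb of each flank. Her dose should be checked to lower the transcript while largely sparing growth.

She should then examine untreated volumes first. A close match to the parent validates her ratio. A difference that the add-back leaves uncorrected calls for checking the strain and constructs. A corrected difference belongs to the kinase's role, and she should then present both untreated and repressed volumes against wild type.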